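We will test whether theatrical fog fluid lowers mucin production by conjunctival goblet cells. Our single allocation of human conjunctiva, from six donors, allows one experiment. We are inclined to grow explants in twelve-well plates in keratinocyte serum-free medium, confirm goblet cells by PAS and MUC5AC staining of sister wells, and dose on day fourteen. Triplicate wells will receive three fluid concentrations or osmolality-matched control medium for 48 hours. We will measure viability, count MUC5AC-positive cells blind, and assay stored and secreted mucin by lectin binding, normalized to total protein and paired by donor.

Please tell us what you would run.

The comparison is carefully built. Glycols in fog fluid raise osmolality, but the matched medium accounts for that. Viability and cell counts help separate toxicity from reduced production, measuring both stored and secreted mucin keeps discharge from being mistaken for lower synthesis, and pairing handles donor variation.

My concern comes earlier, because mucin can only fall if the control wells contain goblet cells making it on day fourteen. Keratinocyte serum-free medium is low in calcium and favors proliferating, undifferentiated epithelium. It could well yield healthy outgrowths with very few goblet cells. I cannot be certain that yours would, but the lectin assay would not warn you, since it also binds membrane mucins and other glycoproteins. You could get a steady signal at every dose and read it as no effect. Would the sister wells look any different if the cells had stopped making mucin? Goblet cells store it, so staining might show only what was made earlier. How far this goes cannot be reasoned out but has been measured experimentally. In serum-free medium on plastic, MUC5AC transcript tends to collapse within about a week, while cells still stain and secrete at two weeks. Leftover stores may explain that. The evidence is thin, but comparing RNA with fresh tissue would reveal the loss.

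With one allocation, I would expose fresh explant pieces for 48 hours starting on the day they arrive, keeping your doses, matched controls, readouts and donor pairing. Freeze some epithelium from each donor first. Then compare it with epithelium from control and treated pieces by MUC5AC RT-qPCR and by a blot for the full-size protein. Interpret the fluid's effect on production only where controls retain both. If they do not, a flat dose response is uninformative.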